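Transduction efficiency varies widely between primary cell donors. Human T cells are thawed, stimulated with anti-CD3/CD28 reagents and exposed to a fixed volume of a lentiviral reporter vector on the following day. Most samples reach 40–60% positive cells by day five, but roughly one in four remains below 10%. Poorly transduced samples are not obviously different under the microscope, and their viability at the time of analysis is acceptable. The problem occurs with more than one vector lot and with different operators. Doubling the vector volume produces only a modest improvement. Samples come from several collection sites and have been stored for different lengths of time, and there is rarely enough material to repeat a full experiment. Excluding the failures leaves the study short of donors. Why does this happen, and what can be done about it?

The likeliest cause is weak or delayed activation in some samples, often reflecting their collection and freezing history. Assuming the vector is VSV-G pseudotyped, entry depends on the LDL receptor, which is scarce until T cells activate. Resting cells also reverse transcribe poorly, so extra vector helps little, and day-five viability can hide a poor start.

Rest thawed cells overnight, count live T cells, and stimulate at about one million per ml with IL-2 at 100 IU/ml. Check CD25 and cell size on a small aliquot at 24 hours. If activation lags, wait until 48 hours, or transduce on both days. Use a fixed MOI of around 5, with RetroNectin or a poloxamer enhancer.

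The next suspect is variable composition, since monocytes engulf activation beads and contaminating granulocytes suppress T cells. Isolating T cells first addresses both. Existing records may also show whether failures cluster by site or by delay before freezing, which usually matters more than time in liquid nitrogen.

To conserve material, test changes in 96-well plates with 50,000 cells per well, alongside a reliable reference donor. Well-activated cells that still fail suggest intrinsic donor differences, and a BaEV-pseudotyped vector is then worth trying because it uses different receptors.

Low samples can often be rescued by sorting and expanding the positive cells, which also avoids biasing the study through exclusions.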